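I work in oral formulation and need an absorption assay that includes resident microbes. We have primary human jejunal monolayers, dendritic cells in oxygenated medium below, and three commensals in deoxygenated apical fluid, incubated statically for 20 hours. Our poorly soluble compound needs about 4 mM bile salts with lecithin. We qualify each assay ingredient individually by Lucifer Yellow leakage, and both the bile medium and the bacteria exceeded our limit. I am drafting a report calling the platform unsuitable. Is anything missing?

That report could reject a working assay on the strength of two conditions you will never use. With a hypoxic apical surface, bile alone can kill epithelium and commensals alone can overrun it, while the two together can preserve the barrier. This is known only from limited duodenal work, with no settled mechanism, so test it in your jejunal cells as follows.

1. Make the assembled assay the thing you qualify. Include dendritic cells, the full inoculum and final oxygen conditions, leaving out the compound for now.

2. Run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, in replicate with and without microbes. Sterile wells in air at 0 and 4 mM will isolate the role of hypoxia.

3. Calculate Lucifer Yellow permeability as P = V × Cb / (A × t × Ca), where V is basal volume, Cb and Ca are basal and apical concentrations, A is area and t is time. Add live/dead staining, because a dead layer can look continuous.

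4. Measure basal cytokines and run viability qPCR for each strain. Check leaky wells for failed inoculation, which would turn them into bile-only wells.

5. Derive acceptance margins from replicate hypoxic wells without bile or microbes, and apply them to the combined wells. Report the individual ingredients for information only.

6. Select the passing concentration closest to 4 mM, which suits both fasting physiology and your compound. Avoid an untested safety reduction, since weaker bile may let bacteria overgrow. Losing a sensitive strain is disqualifying only if the assay needs it.

7. Requalify for each donor and community, and for perfusion, longer incubations or strong bile deconjugators.

Fed-state concentrations around 12 mM may cause damage despite the bacteria. To go higher than your passing range, try air–liquid interface culture with vasoactive intestinal peptide to thicken the mucus, and repeat the titration because bacterial growth will change.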